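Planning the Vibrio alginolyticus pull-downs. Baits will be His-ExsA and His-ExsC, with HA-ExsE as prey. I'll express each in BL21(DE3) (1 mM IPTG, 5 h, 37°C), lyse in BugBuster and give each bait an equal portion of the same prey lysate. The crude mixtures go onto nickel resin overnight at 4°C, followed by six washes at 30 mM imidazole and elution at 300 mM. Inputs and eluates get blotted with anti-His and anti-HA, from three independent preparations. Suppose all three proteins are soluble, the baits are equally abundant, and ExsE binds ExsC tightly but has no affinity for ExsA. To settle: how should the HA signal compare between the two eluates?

HA-ExsE has no His tag, so its retention should depend on binding to an immobilised bait. Both baits are soluble and equally abundant, and each receives the same amount of prey, which makes the comparison a fair test of binding. Overnight incubation gives the ExsC–ExsE complex ample time to form, and a tight complex should largely survive the washes. At 300 mM imidazole, His-ExsC will come off the resin and bring ExsE with it.

Could ExsE stick to the resin itself during a night in crude lysate? To erase the difference, it would have to bind about as well as it does through ExsC and stay bound through six washes at 30 mM imidazole. Those washes remove most weak nickel binders, and the HA tag contains no histidines. Both samples also share the same resin and prey lysate, so any residual sticking should add similar background to each. The ExsA sample will show how much there is.

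The inputs should have matching HA bands, and anti-His should show comparable bait recovery in the two eluates. I would not expect a meaningful fold difference from densitometry if the ExsA lane is close to blank.

Across all three preparations, the HA signal should be strong in the His-ExsC eluate and absent, or at most a faint background band, in the His-ExsA eluate.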